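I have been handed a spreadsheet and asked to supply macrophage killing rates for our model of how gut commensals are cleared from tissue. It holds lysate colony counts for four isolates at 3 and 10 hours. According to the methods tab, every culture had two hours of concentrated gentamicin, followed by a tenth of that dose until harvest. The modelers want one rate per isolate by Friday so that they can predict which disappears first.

Ordinarily I would fit these declines directly, but that would credit macrophages with any killing by gentamicin they had swallowed. The model might simply rank drug sensitivity, and I have no reliable correction.

I need new counts from a brief, verified kill followed by three washes and antibiotic-free incubation. I will request supernatant plating throughout to confirm that external bacteria remain scarce relative to lysate counts. Parallel gentamicin wells will reveal how much the drug matters for these isolates. From the drug-free wells, I can calculate net hourly clearance as ln(baseline count / final count) / 7.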